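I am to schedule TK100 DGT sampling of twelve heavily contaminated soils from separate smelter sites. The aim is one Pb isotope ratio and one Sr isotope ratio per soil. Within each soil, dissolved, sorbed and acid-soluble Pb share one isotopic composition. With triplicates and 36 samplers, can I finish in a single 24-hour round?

Too little Pb would be the obvious concern, but these heavily contaminated soils should supply plenty in a day.

I do notice that this sampler alters its surroundings, which can draw in material that would otherwise stay put. TK100 releases protons, and probably for that reason gives Pb concentrations three to ten times those from Chelex. For a resupply study I would need Chelex.

To shift an isotope ratio, though, the extra Pb would have to differ isotopically from the rest. Here every pool it could come from matches. I may well collect more Pb, but its ratio will be the same.

TK100 also suits Sr, so I'll book one round: three samplers per soil, 24 hours, then elution and both isotope measurements as usual.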